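Does a treatment keep working just because you keep applying it? In the marine microbe Schizochytrium, a gene can be silenced by a small RNA encoded permanently in the genome. Even so, the silencing weakens as the culture ages, possibly because the organism lacks an enzyme that amplifies the signal.

In fruit flies, a strong electrical stimulus that would ordinarily provoke a seizure may fail if gentler ones came first, even with minutes of rest between them. Depleted stores of neurotransmitter are one possible explanation. The biology differs, but in both cases the effect depends on how far into the treatment you look.

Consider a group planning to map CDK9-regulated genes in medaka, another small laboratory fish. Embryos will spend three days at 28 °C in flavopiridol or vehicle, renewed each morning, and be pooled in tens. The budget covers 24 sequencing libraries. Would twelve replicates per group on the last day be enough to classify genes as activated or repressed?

Every replicate would share one long exposure, so any fading would bias them all alike. The drug bath is as constant as the built-in silencer, and the final-day embryos are as experienced as the previously shocked flies. Extra replicates might only add confidence to a classification that is backwards.

For medaka this is a suspicion. In zebrafish, though, daily flavopiridol can fail to hold down phosphorylation of CDK9's target, Ser2 of RNA polymerase II. It recovers within three days, while Cdk9 protein rises and gata4 switches from reduced to elevated. In human cancer cells given other CDK inhibitors, a transcript can bounce back even without such recovery.

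Spend the libraries instead on four replicates per group at three times: a few hours in, after one day, and at harvest. Blot matching pools for phospho-Ser2 each time. Classify genes from the earliest samples with clearly lowered phosphorylation, and report late changes separately, as responses to prolonged exposure.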